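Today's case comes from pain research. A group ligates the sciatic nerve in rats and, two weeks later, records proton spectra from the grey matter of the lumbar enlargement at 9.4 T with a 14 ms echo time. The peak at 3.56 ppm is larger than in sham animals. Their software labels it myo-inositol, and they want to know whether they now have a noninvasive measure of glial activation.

That label is borrowed from the brain. Lumbar grey matter is rich in the neurotransmitter glycine, whose singlet falls in the same place and, in mice, appears to supply most of the peak. You cannot separate the two by eye or by integration, because they lie about 15 Hz apart and cord lines are broader than that.

So put both glycine and myo-inositol in a basis simulated for your sequence. Otherwise, the software can count glycine as myo-inositol. Fit out to 4.2 ppm, because a real myo-inositol increase must also raise its 4.06 ppm resonance. Then remove glycine and see whether the residual between 3.45 and 3.65 ppm worsens. Keep estimates with Cramér-Rao bounds up to about 15%, and be ready for myo-inositol to be the one that fails. If it mostly does, its change is undetermined.

The evidence comes from limited mouse work, so check these rats at an echo time near 30 ms, where coupling suppresses myo-inositol and glycine persists. To claim glial activation, stain for astrocytes and microglia.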